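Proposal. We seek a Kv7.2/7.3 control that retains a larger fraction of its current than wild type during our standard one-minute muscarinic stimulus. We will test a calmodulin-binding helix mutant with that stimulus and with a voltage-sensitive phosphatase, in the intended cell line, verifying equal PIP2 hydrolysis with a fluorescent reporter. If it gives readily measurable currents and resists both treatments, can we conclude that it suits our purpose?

Review. Weak receptor signalling is the obvious objection, but the reporter answers it. More interesting is that both tests remove the same lipid, and methods with a common dependency can repeat one another's mistakes. Two signs of a phage genome's end, drawn from one sequencing library, can both fall short of the real end.

For that to matter, there must be a shared inference that can fail. With Kv7, it is the step from resistance to affinity, since a resistant mutant can need more PIP2, possibly exchanging it slowly. This mutant might do so too. However, you need only the fraction of current surviving your standard stimulus, and you will measure exactly that in the cells you will use. No finding about affinity could change it. The conclusion would be sound, so proceed as written.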